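How many contacts does one mutation break? A bacterial small RNA may use the same bases to grip two sites on a messenger. Mutate those bases, repair only one site, and regulation can stay broken, wrongly suggesting that the RNAs never paired. Any uncounted loss can distort an interpretation this way.

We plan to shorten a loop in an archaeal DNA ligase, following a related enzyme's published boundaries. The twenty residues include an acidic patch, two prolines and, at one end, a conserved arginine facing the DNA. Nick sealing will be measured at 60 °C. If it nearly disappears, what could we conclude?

The segment resembles those doubly employed bases, and the arginine's likely DNA contact is the uncounted site. This time the risk is a false claim that the flexible body is needed. Instead of repairing both losses together, we must pull them apart.

One substrate-contacting hinge residue can explain a loop deletion's phenotype: in fish polymerase θ, restoring a boundary arginine rescues hairpin extension. For the ligase, this needs checking. Build an interior deletion, an arginine add-back, and an alanine substitution in intact protein, then titrate each a thousandfold. Attribute the defect to the hinge if the first two seal nicks normally and the third does poorly.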